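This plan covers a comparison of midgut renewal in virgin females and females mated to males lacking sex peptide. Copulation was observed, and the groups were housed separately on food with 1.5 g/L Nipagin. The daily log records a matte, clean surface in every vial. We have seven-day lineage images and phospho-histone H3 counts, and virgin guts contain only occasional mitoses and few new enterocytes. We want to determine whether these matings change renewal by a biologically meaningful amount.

These data arise as stem cells divide and their labelled descendants become enterocytes. Mitotic staining captures activity at dissection, while tracing accumulates replacement across the week. Both also respond to microbial stress, so slime on virgins' food can inflate the reference values and obscure a mating effect. Here the surfaces stayed clean throughout, and the virgins show the low renewal expected of unstressed flies. We will therefore use the existing controls, with no additional preservative or husbandry experiment.

Before quantifying the mated samples, we will specify the range of ratios considered too small a change to matter. Images will be scored blind, and each vial will contribute one mean per outcome. We will report both group means, their mated/virgin ratio and a 95% confidence interval obtained by resampling vials within groups.

An interval entirely inside the specified range will support no appreciable effect of these matings over the period sampled. One entirely outside it will support a meaningful change. An interval crossing either boundary will be reported as inconclusive.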